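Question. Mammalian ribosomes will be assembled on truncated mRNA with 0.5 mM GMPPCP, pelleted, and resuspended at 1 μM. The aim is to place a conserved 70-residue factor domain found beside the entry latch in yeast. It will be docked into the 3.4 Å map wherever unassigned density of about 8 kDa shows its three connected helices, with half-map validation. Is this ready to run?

Model answer. Borrowing an assignment near an artificially emptied site can mislead, because a reagent from an earlier step may sit there. At a vacant latch, retained GMPPCP could be mistaken for a glimpse of a flexible domain.

That confusion depends on the density being small enough for a nucleotide to explain. This plan assigns only a feature some sixteen times the mass of GMPPCP, with connected helices that no nucleotide could imitate. For such density, protein is properly the first candidate, and the domain is known to be conserved. Proceed as written: dock it, refine against one half-map and check against the other.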